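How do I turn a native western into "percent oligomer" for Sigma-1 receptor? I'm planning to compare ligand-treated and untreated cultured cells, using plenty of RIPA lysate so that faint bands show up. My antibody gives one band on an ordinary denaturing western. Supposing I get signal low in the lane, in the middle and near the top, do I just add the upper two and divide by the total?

First find out which of those regions depend on the receptor. A native blot can show background that looks just like a large complex. This happens at the top of heavily loaded ARPE-19 RIPA lanes probed with sc-137075, although that antibody gives one clean denaturing band. Counting such signal inflates the oligomer fraction. Whether other cells and antibodies share the problem is unsettled, and real oligomers can be very large, so test your own setup.

1. Treat wild-type and Sigma-1 receptor knockout cells with vehicle or the antagonist BD-1047 at 2 µM for three hours.
2. Lyse in RIPA with protease inhibitors, and spin at 20,000 × g for 20 minutes at 4 °C.
3. Load all four lysates, unheated and at your intended amount, on one 4–16% native gel. Run it in 0.5× TBE at 100 V for 4–5 hours at 4 °C.
4. Transfer to PVDF at 300 mA for two hours, probe, and take an unsaturated exposure.
5. Compare the genotypes region by region. Keep anything that disappears in the knockout, including the top if it does. Exclude anything that stays unchanged. A region that only fades is mixed, so reduce the load, for example to 25 µg, or change antibody.
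6. Look at the drug response in the wild type. BD-1047 shifts signal from the lower region (protomers and possibly dimers) to the middle (oligomers).

If you can't get a knockout, use that shift to assign the middle and lower regions provisionally, and measure only those two.

Finally, call the middle intensity O and the lower intensity P, both from the same lane. Add the top to O only if it vanished in the knockout. Report 100 × O/(O+P) as the percentage of extracted receptor in oligomers.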